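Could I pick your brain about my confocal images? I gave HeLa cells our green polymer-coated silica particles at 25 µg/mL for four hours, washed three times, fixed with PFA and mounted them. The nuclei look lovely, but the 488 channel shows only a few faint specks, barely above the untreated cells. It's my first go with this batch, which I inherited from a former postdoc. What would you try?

First, check that the particles still fluoresce. Image a drop of stock in your mountant with the same settings, then spin an aliquot and compare the resuspended pellet with its supernatant. With an inherited batch, I would consider these causes in order.

1. The dye has leaked or faded. Silica slowly dissolves in water, so a dim pellet or bright supernatant usually calls for a fresh batch.

2. The particles are bright but uptake is poor. Check size and zeta potential, and bath sonicate before dosing. PEG coatings in particular suppress uptake, so try 50 and 100 µg/mL for 4 and 24 hours, watching for toxicity.

3. The mounting is dimming them. If the dye is FITC, it needs a slightly alkaline environment and bleaches quickly. Use fresh antifade around pH 8.5, and find focus using the nuclei.

4. The imaging is missing them. Confirm the settings with a known green sample, collect about 500 to 550 nm, open the pinhole a little and take a z-stack.

Next time, include one unwashed well as a positive control and a far-red membrane stain to outline the cells. Successful uptake usually looks like dots around the nucleus.

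If the stock itself is dim, look up the coating before replacing it, since polyethyleneimine (PEI) can strongly dim even fresh FITC mesoporous silica. If that is what you have, dissolve equal amounts of coated and uncoated particles overnight in 1 M NaOH. Similar fluorescence means the dye is still there, so raise the gain or try a pH-insensitive label.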